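Dear colleague,

An internal control is supposed to remove differences between animals. When ultraviolet light is shone on one side of a mouse's ear, the other side seems perfect for the job. Yet deep pigment declines there, inexplicably, as it accumulates on the lit side. A striking contrast can accompany almost no change in the total.

A gap between two measurements never tells you which of them moved. That bears on your question.

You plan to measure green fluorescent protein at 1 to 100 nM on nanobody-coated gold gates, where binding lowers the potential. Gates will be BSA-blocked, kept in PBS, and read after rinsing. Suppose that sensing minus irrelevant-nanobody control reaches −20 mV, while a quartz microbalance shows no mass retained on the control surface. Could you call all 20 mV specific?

Your control resembles the far side of the ear, in that it undergoes the experiment while being presumed indifferent to it. The likeness is only in the reasoning, but these gates can indeed rise in potential after brief protein contact, by an unknown mechanism. The protein can wash away entirely, so the microbalance offers no reassurance. Your −20 mV could be a 12 mV fall and an 8 mV rise, and you would overstate the specific response by two thirds.

To support the claim, plot each gate against its own baseline. You can also do what the ear researcher cannot, and suppress the unwanted change. Leave sensing and control gates overnight at 4 °C in 10 nM lysozyme in 1× PBS, then run the series beside unconditioned spares. Call the response specific when conditioned controls remain within blank scatter, and sensing gates respond to the target but not to unrelated proteins.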